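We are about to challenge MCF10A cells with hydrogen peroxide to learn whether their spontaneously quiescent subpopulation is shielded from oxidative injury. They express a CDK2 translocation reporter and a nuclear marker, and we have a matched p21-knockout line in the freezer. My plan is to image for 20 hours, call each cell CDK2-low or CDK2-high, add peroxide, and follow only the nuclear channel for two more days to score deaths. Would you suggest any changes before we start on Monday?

Leave the CDK2 channel on. Peroxide can push many CDK2-high cells into quiescence, and these survivors would disguise the vulnerability of cells that continue cycling. With 80% converting and fully protected, a 50-point advantage would look like 10.

Acquire both channels every 12 minutes and make three lineage classes. The first is low at dosing. The second converts, meaning that daughters hold a cytoplasmic-to-nuclear ratio at or below 0.5 from three hours after anaphase, or that the ratio falls below 0.6 without mitosis. The third stays active. Tune these cutoffs on untreated traces, settle beforehand how to treat discordant sisters, and discount dips just before death.

Plot survival for each class, ending a lineage at its last death, and report class proportions. Early casualties collect in the third class, so confirm the ranking using cells classified alive after most conversions.

Thaw the knockout too. It lacks spontaneous quiescence and should lose more cells than wild type under peroxide, relative to vehicle, although p21's other roles could contribute. Published evidence is narrow, so rely on your own conversion rate.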